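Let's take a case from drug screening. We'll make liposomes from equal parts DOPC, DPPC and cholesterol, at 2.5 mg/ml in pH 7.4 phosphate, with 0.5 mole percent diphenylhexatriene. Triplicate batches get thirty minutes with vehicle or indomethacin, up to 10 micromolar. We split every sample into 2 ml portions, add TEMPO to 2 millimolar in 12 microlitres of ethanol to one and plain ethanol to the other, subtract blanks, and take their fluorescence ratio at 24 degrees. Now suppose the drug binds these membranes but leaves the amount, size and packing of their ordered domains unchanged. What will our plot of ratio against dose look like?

We start with what the ratio measures. Diphenylhexatriene occupies both ordered and disordered regions, while TEMPO enters and quenches mainly the disordered ones. Fluorescence with TEMPO divided by fluorescence without it therefore reports how much probe is sheltered in ordered domains, which this mixture has at 24 degrees.

Could indomethacin interact with TEMPO and weaken quenching, mimicking extra shelter? We have at most 10 micromolar drug against 2 millimolar quencher, so even complete one-to-one consumption removes only 0.5%. A visible effect would need catalytic destruction, and there is no evident route to that in phosphate buffer. With roughly 4 millimolar lipid, we also have at most one drug molecule per 400 lipids, too little to displace much TEMPO from the membrane.

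Could the drug dim the probe? Indomethacin absorbs ultraviolet light, but near the usual 360 nanometre excitation we estimate an absorbance of only a few hundredths at the top dose. That small loss is the same in both portions, so it cancels.

Finally, ethanol can perturb bilayers, but our 0.6% is modest and identical in every portion at every dose. It might shift the baseline slightly, but it should not create a slope.

So we expect a flat plot, with the ratio staying at its vehicle value, somewhere between zero and one, through 10 micromolar indomethacin. Binding that leaves the domains unchanged will not register appreciably in this assay.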